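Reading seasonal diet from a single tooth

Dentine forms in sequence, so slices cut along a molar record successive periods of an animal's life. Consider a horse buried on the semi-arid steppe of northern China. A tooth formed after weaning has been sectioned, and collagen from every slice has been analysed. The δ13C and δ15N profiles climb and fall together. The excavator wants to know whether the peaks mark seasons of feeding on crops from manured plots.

Using an animal as its own control does not hold the pasture constant. Wild C4 herbs flourish in summer, and in such country their δ15N may exceed that of adjacent C3 herbs by some 2.3‰. Free grazing alone can thus generate matching peaks.

Build an adjusted profile before assigning any season to foddering. Derive the C4 fraction, f, of each slice from its δ13C, and call the lowest value f0. With D as the wild plant offset, calculate:

Adjusted δ15N = measured δ15N − D × (f − f0).

Plot the curve with error bands for D = 2.3‰, then for 1‰ and 5‰ to cover different species. A peak that flattens within error needs no cultivated feed to explain it. A surviving peak may reflect manured crops, although seasonal stress or a move to dry or dung-rich ground could also be responsible.

Support for a positive D varies between studies. Readers should measure unmanured local plants of both types, and show how the profile looks when D is zero or negative.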